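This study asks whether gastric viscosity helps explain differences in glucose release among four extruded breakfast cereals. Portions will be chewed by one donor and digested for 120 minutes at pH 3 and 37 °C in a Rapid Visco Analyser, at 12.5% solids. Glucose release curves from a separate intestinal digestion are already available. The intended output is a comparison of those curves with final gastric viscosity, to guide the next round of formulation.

Every cup will be fitted with three vertical plastic baffles, measuring 1 × 1 × 50 mm and spaced 120° apart, and used with the untrimmed standard paddle. The resulting clearance of about 1 mm makes the bolus break against stationary edges. In a smooth cup it can circulate as one mass, and the glucose comparison would inherit a viscosity error of unknown size and direction.

Because experience with this arrangement is limited, a pilot will verify free rotation, acid-resistant attachment and the absence of a lump on the paddle. A quiet trace will not count as proof of mixing. Geometry and speed, initially 120 rpm, will then be fixed for randomised triplicates.

Two quantities will be taken from each unsmoothed, second-by-second trace. Final baseline viscosity will be the main comparative measure. The time at which spikes end will serve as a qualitative indicator of disintegration, since spikes probably arise from fragments pinched at a baffle. Same-day wet-sieving of neutralised digests will check that interpretation.

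Both quantities will be plotted against measured glucose release, and neither will be treated as predicting it alone.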